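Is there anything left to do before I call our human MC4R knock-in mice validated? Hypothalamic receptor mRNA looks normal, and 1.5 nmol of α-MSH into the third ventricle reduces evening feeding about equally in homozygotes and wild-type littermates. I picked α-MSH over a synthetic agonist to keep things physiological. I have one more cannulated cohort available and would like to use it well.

The usual instinct is to repeat the experiment for tighter error bars, but your cohort is better spent on lower doses. At 1.5 nmol, even the natural ligand can push a much less sensitive receptor to its full effect. A defect visible at tens of picomoles can vanish by a couple of hundred.

Pilot α-MSH in wild-type littermates, using three- to fivefold steps, to find the smallest reliable dose. Then test both genotypes with vehicle, that dose and about five times more. Reasonable starting amounts are 40 and 200 pmol, delivered as 2 µL of 20 and 100 pmol/µL. They rest on limited evidence, so let your pilot overrule them.

Inject two hours before lights-off, record five-hour intake relative to each mouse's baseline, and test the genotype-by-dose interaction. Significance in just one genotype does not establish a difference.

A shortfall at only the lower dose means reduced sensitivity. Failure at both calls for a potent synthetic agonist and trafficking checks. If every response is maximal, go lower. Weigh the mice too, because normal mRNA does not rule out obesity.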